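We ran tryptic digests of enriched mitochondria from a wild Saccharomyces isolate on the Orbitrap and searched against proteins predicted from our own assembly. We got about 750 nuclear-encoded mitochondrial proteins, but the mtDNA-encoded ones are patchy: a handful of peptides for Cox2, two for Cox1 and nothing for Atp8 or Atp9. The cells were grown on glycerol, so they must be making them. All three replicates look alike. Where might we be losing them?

You're most likely losing them at extraction and digestion. These proteins are very hydrophobic and yield few usable tryptic peptides, so Atp8 and Atp9 are often missed even in good preparations.

Check the database first, since that takes minutes. Align your predicted proteins with curated S. cerevisiae sequences and digest them in silico.

- If the sequences match but offer few peptides of 7 to 30 residues, trypsin is the limit. Run a parallel chymotrypsin digest, allowing up to four missed cleavages.
- If suitable peptides exist but go unseen, suspect solubilisation or recovery. Use 5% SDS with S-Trap or SP3 cleanup, warming to 37 to 50 °C because boiling aggregates these proteins. Use low-binding tubes and extend the gradient to about 50% acetonitrile.
- If the sequences differ, fix the annotation and search again. Use translation table 3, where TGA is Trp, CTN is Thr and ATA is Met, and check starts and Cox1 exon boundaries.

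Also allow N-terminal formylation and methionine oxidation, and try a semitryptic search for processed termini on your existing files.

If Atp8 and Atp9 remain missing, enrich them by chloroform/methanol extraction, keeping the organic phase, or cut ATP synthase from a blue native gel. If your current cleanup uses chloroform/methanol precipitation, you may be discarding both with the solvent.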